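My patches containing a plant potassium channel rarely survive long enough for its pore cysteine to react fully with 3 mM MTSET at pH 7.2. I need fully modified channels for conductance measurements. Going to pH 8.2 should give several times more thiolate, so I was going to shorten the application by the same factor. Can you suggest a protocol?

Keep the long application until you have tested concentration. At 3 mM, modification may already be near its maximal rate, apparently set by slow exposure of the cysteine, and extra thiolate would then gain you little. Evidence for this is limited, so measure it.

Obtain time constants with fresh 3 and 0.1 mM reagent at each pH, correcting for rundown. Fit τ against 1/C with an unconstrained intercept. An intercept close to your present τ means faster chemistry is unlikely to help, whereas a negligible one supports bimolecular scaling. Apply reagent for four to five measured time constants.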